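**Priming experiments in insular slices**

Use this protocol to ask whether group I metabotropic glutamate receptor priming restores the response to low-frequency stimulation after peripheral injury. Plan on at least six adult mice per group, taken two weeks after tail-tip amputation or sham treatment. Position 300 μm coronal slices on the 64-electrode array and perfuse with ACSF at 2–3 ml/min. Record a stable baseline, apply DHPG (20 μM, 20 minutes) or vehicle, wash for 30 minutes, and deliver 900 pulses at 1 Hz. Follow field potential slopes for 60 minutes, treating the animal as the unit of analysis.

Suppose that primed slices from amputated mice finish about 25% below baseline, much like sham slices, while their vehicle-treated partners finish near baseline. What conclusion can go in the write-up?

Report that DHPG priming restores long-term depression to low-frequency stimulation in insular slices from amputated mice, to about the sham level of 25%. Vehicle-treated partners received the same stimulation and stayed near baseline, which ties the recovery to priming.

DHPG can depress transmission by itself, but to explain this result it would have to hold responses down by a quarter some 105 minutes after its removal. Lasting depression of that size usually takes about 50–100 μM. At 20 μM, expect a mostly transient dip, and the wash passes 60–90 ml of fresh ACSF before stimulation begins. Plot the full time course, including washout, and give the primed versus vehicle difference by animal.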